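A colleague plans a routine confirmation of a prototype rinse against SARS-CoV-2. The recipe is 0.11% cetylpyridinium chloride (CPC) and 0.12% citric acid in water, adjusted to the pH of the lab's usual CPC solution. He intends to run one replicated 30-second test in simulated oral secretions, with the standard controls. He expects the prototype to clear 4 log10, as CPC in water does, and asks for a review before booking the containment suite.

His expectation is sound. Predicting a rinse's performance from its active goes wrong when another ingredient suppresses that active. For CPC against SARS-CoV-2 in vitro, benzoate does so, and a rinse containing it can stop near 3 log10 although 0.07% CPC alone passes 5. With such a recipe, separating the active's potency from the product's would require plain CPC and a series of single excipient additions.

Here the only excipient is citric acid. At 0.12%, with pH adjusted, it does not detectably reduce killing by this concentration of CPC. His virus, soil and contact time are those for which that holds, so an ingredient series would use containment time without changing the decision.

The ordinary procedure is enough:

1. Dissolve 110 mg of CPC and 120 mg of citric acid in water, adjust the pH, and make up to 100 mL.
2. Confirm that the virus titer and assay detection limit allow a reduction of at least 4 log10 to be seen.
3. Expose the virus in simulated oral secretions to the prototype for 30 seconds, in replicate, with a matched untreated control.
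4. Stop the reaction by the lab's validated method, including the normal neutralization and cytotoxicity controls.
5. Titrate, and subtract the treated log10 titer from the control log10 titer. If no virus is recovered, use the detection limit and report the reduction as a lower bound.
6. Record a pass if the reduction is 4 or more. A lower bound at or above 4 fully answers his question.

The plan is approved as written, and he should book the suite.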